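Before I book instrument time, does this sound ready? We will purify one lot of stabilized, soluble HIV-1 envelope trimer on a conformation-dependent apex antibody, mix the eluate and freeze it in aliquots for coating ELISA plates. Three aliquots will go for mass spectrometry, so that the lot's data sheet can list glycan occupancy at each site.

You will be measuring after a selective capture, and such steps favor some molecules over others. An antibody like yours can yield occupancies 20 percentage points or more above those of secreted trimer generally, even well away from its binding site. That becomes an error when the claim extends to molecules that went down the drain.

Your claim covers only the lot. The protein in the spectrometer is the same protein that will coat the plates, so its occupancy is exactly what users need. Go ahead and book. For each site, report glycosylated signal as a fraction of the combined glycosylated and unglycosylated signals, under the lot's description as antibody-purified trimer.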